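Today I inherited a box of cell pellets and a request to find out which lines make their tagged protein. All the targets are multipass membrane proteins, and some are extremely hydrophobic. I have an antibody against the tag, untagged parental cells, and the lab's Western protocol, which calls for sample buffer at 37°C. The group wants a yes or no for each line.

The answer I could most easily get wrong is "no." Even our mild incubation can turn a very hydrophobic protein's faint band into an empty lane, probably by aggregation. The loading control and the other targets could look perfect, so nothing would alert me. That means room-temperature samples belong on my first gel.

I'll treat the washed pellets with DNase I to cut the viscosity, then add an equal volume of room-temperature 2× Laemmli buffer. Each lysate gets split before it goes near the heat block. One tube sits in the rack and its partner at 37°C, both for about 45 minutes. I'll load them equally, next to parental cells handled alike, and include a long exposure. If lanes run short, I'll drop the warmed tubes.

There is too little evidence to say that cooler is always better, so each protein's own pair of lanes will decide its treatment. Only targets that stay invisible without warming will go on to immunofluorescence, extraction and transfer changes, or construct and transcript checks.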